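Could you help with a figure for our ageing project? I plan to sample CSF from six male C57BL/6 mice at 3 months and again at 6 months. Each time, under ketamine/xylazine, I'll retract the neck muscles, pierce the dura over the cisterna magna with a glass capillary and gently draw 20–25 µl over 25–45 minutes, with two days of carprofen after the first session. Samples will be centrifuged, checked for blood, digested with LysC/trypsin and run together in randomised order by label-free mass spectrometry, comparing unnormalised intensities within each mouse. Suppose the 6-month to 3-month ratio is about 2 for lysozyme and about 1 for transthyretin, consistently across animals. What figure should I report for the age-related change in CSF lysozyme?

Every 6-month sample comes from a previously operated mouse, and every 3-month sample from an untouched one, so age and prior surgery are completely confounded. That matters for lysozyme, which is made by macrophages and other myeloid cells involved in wound repair.

Acute inflammation should have subsided well before three months. However, you will be sampling through the healed site, where scar tissue and associated macrophages can persist, and a local source could plausibly double a minor CSF protein. Both ages are also within young adulthood, so ageing is not obviously the stronger explanation. Stable transthyretin argues against a general loading difference, but it comes mainly from the choroid plexus and says little about meningeal healing. Consistency across mice fits either cause.

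You can report a roughly twofold rise at repeat sampling, but you have no age-related figure yet. Add 6-month-old littermates sampled for the first time and run them in the same batch. Their ratio to the 3-month samples estimates ageing, while comparison with the resampled mice estimates the procedure's effect.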